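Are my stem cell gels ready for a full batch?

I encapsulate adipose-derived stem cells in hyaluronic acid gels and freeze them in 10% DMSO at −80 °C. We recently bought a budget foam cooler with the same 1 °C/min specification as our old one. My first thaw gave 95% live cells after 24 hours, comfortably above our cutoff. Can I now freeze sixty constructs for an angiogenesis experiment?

Passing them now could count injured cells as healthy, since weak secretion, arrested growth and death can emerge days later. Coolers sharing that specification can also vary about threefold in cooling time.

Record yours first, using a probe in a vial of freezing medium with your normal load, for about four runs. Aim for roughly 30 minutes between −10 and −40 °C. If it runs fast, add insulation and retest. Then check pilot gels against unfrozen controls at 24 and 96 hours for dead fraction, total cells and VEGF before scaling up.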